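Can removing a protein seem to do nothing even though the protein matters? In malaria parasites engineered to make a transport protein only while given a drug, transport can be poor even with the drug present, possibly because production never fully recovers. The shared defect cancels out, and only the unmodified parent reveals it. Any comparison is blind to what its two arms have in common.

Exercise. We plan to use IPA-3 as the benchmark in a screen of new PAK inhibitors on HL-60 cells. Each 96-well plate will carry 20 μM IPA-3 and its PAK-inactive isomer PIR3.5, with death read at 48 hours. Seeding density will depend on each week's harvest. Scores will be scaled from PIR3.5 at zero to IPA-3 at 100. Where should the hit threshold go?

Solution. Every score depends on a zero that is itself a treatment, so any activity there shifts the whole scale. PIR3.5 matches the drug-fed parasites, except that it can overshoot. Expect it to kill most HL-60 cells and IPA-3 only about a third. The scale would run backwards, and harmless compounds would score highest.

No threshold is usable until the control has been validated in this line. Compare both compounds with vehicle at 5, 10 and 20 μM, then set zero and the threshold from vehicle wells. Fix the density, since IPA-3 uptake can vary with it, and track exposure by the drug's own fluorescence at one hour. PIR3.5's toxicity leaves IPA-3's mechanism undecided, so confirm PAK dependence by depletion and an unrelated inhibitor before calling the benchmark on-target.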